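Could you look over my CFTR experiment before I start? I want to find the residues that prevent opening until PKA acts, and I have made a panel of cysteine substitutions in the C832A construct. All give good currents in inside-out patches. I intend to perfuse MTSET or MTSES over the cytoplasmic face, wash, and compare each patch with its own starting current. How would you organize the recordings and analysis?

The most valuable change is to add C832A with no engineered cysteine and record it first. A patch's own baseline cannot reveal where a reagent acted, and this construct is reactive already. MTSET typically multiplies its current by two to three, before or after PKA, and washing leaves the pre-PKA gain in place. You could therefore score your whole panel as positive.

Leave MTSES out of the scan, because as little as 50 µM produces heavy, irreversible inhibition that you cannot reliably normalize away. Aspartate, glutamate or a demonstrably MTSES-tolerant cysteine-free channel could address negative charge, each with its own validation.

The evidence here is sparse and other groups' results vary, so begin by testing each reagent on separate parent patches at your working temperature.

Then give every construct the same sequence. Collect three minutes or more in 1 mM ATP without kinase. Perfuse 50 µM MTSET to a steady level, and see whether a higher concentration does more. Rinse while maintaining ATP, and finish with 75 nM PKA until the current settles.

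From leak-corrected currents, work out the fold increase, F = I(after MTSET)/I(ATP alone), and the activated fraction, A = I(after MTSET)/I(after PKA). Present both, since F is noisy when starting currents are tiny, while A should largely cancel general potentiation. A hit needs an F significantly greater than the parent's. Think of ten- to twentyfold as illustrative for a responsive regulatory-domain site.

Follow each hit with three experiments:

- Give PKA before MTSET in new patches. If the mutant now behaves like the parent, relief of inhibition is favored, though direct stimulation remains possible.
- Substitute alanine to learn whether the original side chain matters. Cysteine may retain its function, and an adduct may act on neighbors.
- Substitute lysine to imitate the adduct, and look for activity without PKA. Such activity need not be caused by charge.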